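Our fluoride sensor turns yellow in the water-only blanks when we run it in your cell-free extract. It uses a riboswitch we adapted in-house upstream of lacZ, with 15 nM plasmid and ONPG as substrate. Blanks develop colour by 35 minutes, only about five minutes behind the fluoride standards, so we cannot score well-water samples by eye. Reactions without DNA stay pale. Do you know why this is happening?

Most likely your riboswitch leaks, and 15 nM plasmid makes enough LacZ from that readthrough to turn everything yellow. The pale no-DNA reactions rule out background activity in the extract.

Try 0.5, 1, 2, 5 and 15 nM plasmid at 30 °C, each with zero, 100 µM and 1 mM fluoride. Follow absorbance at 420 nm and choose the level giving the longest gap between blank and 100 µM (about 2 ppm). Expect slower colour.

Include a blank with fresh ultrapure water and repurified plasmid to check for fluoride contamination. A binding-dead mutant is also informative, since equally fast yellowing confirms leak.

If dilution only delays everything equally, your adaptation may have weakened termination. Restore the native terminator and U-tract, or use the published Bacillus cereus crcB switch.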